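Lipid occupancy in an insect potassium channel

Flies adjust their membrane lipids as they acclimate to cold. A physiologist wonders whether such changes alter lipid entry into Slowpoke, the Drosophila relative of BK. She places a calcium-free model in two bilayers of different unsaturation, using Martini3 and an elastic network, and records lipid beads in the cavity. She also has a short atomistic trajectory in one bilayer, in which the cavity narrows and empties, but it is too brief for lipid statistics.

Her first measurement should be cavity water, at about four molecules per bead. A coarse-grained pore can remain filled where its atomistic counterpart empties, possibly because the network blocks the necessary rearrangements. Such a pore may admit only a few headgroups and appear sensitive to composition, yet admit far more lipid from either membrane once dry.

She therefore needs four systems, with each bilayer both wet and dry. To make the dry pair, she removes cavity water and centres a repulsive sphere, felt only by water, on a ring of pore-lining backbone beads. Beginning with the BK radius of 1.1 nm, she adjusts size and stiffness until the cavity alone remains dry. Backbone restraints of about 1 kJ/mol/nm² in all four systems maintain alignment.

After tens of microseconds per system, spread over independent builds, she compares headgroup and tail counts within each hydration condition. An unsaturation effect confined to the wet pair should not be assigned to the fully closed channel. Because this reasoning rests on one channel, she checks both conditions against her atomistic trajectory.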